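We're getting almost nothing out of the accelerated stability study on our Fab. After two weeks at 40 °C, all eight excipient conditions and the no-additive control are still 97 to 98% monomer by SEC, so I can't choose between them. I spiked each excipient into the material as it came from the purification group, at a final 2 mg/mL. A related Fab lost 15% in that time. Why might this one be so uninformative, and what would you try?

My best bet is that the material arrived already in a stabilising buffer, so your no-additive control is protected too. Purification groups often hand over protein in sucrose, trehalose, arginine or polysorbate, and spiking leaves all of that in every sample. Ask for the full composition and pH, and for those used with the related Fab.

These are the possibilities, in the order I'd check them:

1. The starting buffer is masking the excipients. Dialyse or desalt into something plain, such as 10 to 20 mM histidine at pH 6, then add the excipients and recheck the pH. Polysorbate isn't reliably removed this way, so if it's present, request material from before it was added or recapture the Fab on a column.
2. This Fab is simply more stable. Many Fabs melt above 70 °C, and related ones can differ considerably, so 40 °C at 2 mg/mL may be too mild. Try 50 to 55 °C, staying at least 10 °C below the onset of unfolding, or move closer to your intended product concentration.
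3. SEC is missing the damage. Insoluble aggregates are spun out or caught on the column, leaving the percentage of monomer high. Compare absolute monomer peak areas with day zero, and look for turbidity. Ion exchange and CE-SDS will pick up chemical changes and clipping.

Check the peak areas first, since you already have them. Then run DSF on the Fab as received and after exchange, and hold both at 40 and 50 °C for a week, with the related Fab as a positive control if available. Faster loss after exchange implicates the buffer, while little loss in either points to a robust molecule. Repeat the full screen only once your control loses about 10 to 20%.

If it stays stubbornly intact, rank the conditions by agitation and freeze-thaw, and choose the simplest formulation that passes. Keep the current samples going to four and eight weeks, as differences may yet emerge.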